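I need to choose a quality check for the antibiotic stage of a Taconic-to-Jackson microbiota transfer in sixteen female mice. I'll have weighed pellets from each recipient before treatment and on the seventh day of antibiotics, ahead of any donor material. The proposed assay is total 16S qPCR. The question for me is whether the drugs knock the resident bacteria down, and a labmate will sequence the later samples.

Total 16S load reflects how many bacteria a sample holds and says nothing about which colony they came from. That causes trouble when it is offered as proof of engraftment. In antibiotic-treated Jackson females, load returns within a day of gavage, whereas stool takes around a week to resemble the Taconic donors'. Load even comes back unaided, some four days after the drugs are withdrawn.

Does any of that touch my job? Both of my samples come before the transfer, so there are no donor bacteria to tell apart from residents. I am asking how many remain, which is just what this assay measures. Sequencing alone would give me proportions and would not show the size of the drop.

I'll extract both sets of pellets the same way, run them with a standard curve and extraction blanks, and express the results as copies per gram of stool. Each mouse's day-seven value gets compared with her own baseline. Total qPCR is the right tool, and I'll use it as proposed.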